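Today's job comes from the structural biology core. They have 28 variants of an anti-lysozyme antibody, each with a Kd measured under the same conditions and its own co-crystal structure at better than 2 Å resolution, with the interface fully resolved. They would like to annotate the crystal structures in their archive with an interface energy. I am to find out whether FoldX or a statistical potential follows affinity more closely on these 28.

Where do the coordinates come from? That matters whenever variants are modeled from a parent template, because the modeling program can leave the same errors in every model and make a good score look poor. In that case I would rebuild with another program before rejecting anything.

Here every variant was solved experimentally, with no interface gaps to fill, and the archive consists of crystal structures too. No template-based builder stands between the data and the score. Generating Modeller and Rosetta ensembles would answer a question the core hasn't asked, so I'll do the ordinary comparison.

I'll treat waters and protonation consistently, apply each score's normal preparation, and score the 28 complexes. Then I'll correlate the results with ΔG = RT ln Kd and look at the scatter plots for outliers. Resampling variants will give me an interval on the difference between the two correlations. With so few complexes it may span zero, in which case I'll report no clear winner. If a score does badly, I can fairly report that it does badly on these structures.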